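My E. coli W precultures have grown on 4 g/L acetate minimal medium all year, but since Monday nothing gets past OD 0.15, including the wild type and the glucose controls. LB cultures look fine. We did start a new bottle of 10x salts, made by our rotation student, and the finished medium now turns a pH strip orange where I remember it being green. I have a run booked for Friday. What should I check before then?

The new salts are almost certainly the problem. Orange on most universal strips means acidic, and my bet is that monobasic sodium phosphate was used instead of dibasic. Acetate becomes toxic at low pH, and glucose cultures stall as they acidify the poorly buffered medium further.

Today, check the diluted salts and finished medium with a calibrated meter, expecting about pH 7. Then go through the jars and weights with the student, looking for the wrong phosphate, an omission or a hydrate mix-up. If only the finished medium is acidic, measure after each addition, especially any acidic trace element stock.

Remake the salts, since adjusting the pH could hide another mistake. For standard 10x M9, use 67.8 g anhydrous disodium phosphate (or 128 g heptahydrate), 30 g monopotassium phosphate, 5 g sodium chloride and 10 g ammonium chloride per litre. Compare the replacement and suspect bottles using wild type on glucose, which should settle it overnight. If both fail, borrow working medium and swap in your other stocks one at a time.

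Start Friday's precultures in the new medium at the same time, using washed cells from a healthy LB culture at OD 0.05 to 0.1, because adapting to acetate can take a day or two. Replace any reactor medium or feed already made from the suspect bottle.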